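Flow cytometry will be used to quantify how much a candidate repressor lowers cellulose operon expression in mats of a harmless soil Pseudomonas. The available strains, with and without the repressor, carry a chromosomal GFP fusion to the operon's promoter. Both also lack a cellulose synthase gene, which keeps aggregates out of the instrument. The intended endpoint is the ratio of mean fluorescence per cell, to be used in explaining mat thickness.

We will calculate that endpoint from cellulose-producing versions of both strains, grown as static mats, thoroughly dispersed and checked microscopically. Blocking polysaccharide synthesis can create an apparent regulator effect, so sharing the synthase deletion does not guarantee that it cancels. Single-cell measurement cannot remove such an interaction.

The synthase mutants will run alongside as a separate test, using the repressor-by-synthase term in a two-way ANOVA on log culture means. Evidence from other bacteria is sparse, and the backgrounds may agree. The mat interpretation will rest on the intact ratio and its confidence interval.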